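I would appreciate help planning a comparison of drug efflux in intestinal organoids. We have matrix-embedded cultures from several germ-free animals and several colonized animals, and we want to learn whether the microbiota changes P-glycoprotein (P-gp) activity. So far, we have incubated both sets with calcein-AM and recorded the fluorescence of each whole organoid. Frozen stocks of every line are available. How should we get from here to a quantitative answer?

Plan on a transport assay with a substrate that needs no activation, because your images cannot tell you which group pumps more.

Calcein-AM becomes fluorescent only after esterases cleave it. Colonization can strongly induce intestinal carboxylesterases along with P-gp, so cultures with more pump may still be brighter. Embedded organoids also normally face inward, and what they export remains within the object you measure. Normalizing to an inhibitor may not help, since faster hydrolysis shrinks that response too.

1. Measure esterase and P-gp expression in the cultures at the passage you will assay, because tissue differences may fade. Measure initial calcein-AM hydrolysis rates per unit protein in lysates as well. Esterase interference in organoids is plausible but unproven, and this checks for it in yours. Do not divide fluorescence by these rates, since brightness need not scale with hydrolysis.
2. Stain for P-gp and an apical marker such as ezrin to establish which way the pump faces.
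3. Grow each animal's line as monolayers on permeable inserts. Verify the barrier in both groups by electrical resistance or a leak tracer.
4. Add digoxin to the apical side of some inserts and the basolateral side of others, each with and without tariquidar. Cyclosporine A is less selective. Sample the opposite chamber over time.
5. Calculate permeability as Papp = (dQ/dt)/(A × C0), where dQ/dt is the linear transport rate, A is membrane area, and C0 is initial donor concentration.
6. Divide basolateral-to-apical Papp by apical-to-basolateral Papp. Tariquidar should bring this efflux ratio toward one.
7. Compare the tariquidar-sensitive efflux between groups, with animals as replicates. Investigate any disagreement with apical P-gp abundance before concluding.

Until then, report any brightness difference as an observation that cannot separate hydrolysis from efflux. Do not say that the brighter group appears to have less P-gp activity.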